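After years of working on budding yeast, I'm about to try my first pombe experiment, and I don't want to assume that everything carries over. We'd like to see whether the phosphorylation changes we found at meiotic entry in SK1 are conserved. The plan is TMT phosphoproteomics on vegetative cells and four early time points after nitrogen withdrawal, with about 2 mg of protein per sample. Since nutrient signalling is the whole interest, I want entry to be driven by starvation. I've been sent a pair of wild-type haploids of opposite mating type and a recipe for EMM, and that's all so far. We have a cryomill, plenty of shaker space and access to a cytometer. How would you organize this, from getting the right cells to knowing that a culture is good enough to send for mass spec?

Make a diploid first, because mixed haploids must mate and would mostly give you asynchronous pheromone signalling. Avoid pat1-114 induction, which bypasses the regulation you're studying.

1. Request prototrophic, nonswitching mat1-P and mat1-M strains (both H1Δ17), with a different drug resistance linked to each mat1 allele. Mate on SPA or malt extract for 12 to 18 hours, then select on both drugs. Ordinary h+/h- diploids selected by ade6-M210/M216 complementation are a fallback, but some cells express only one mating type or mate, probably through switching, and would contribute nonmeiotic signal to your lysate.
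2. Confirm diploidy and sporulation, then freeze immediately. Start from fresh colonies since, unlike SK1, pombe diploids can sporulate even on ageing rich plates.
3. Grow in EMM at 30°C to about 5 million cells/ml, without acetate pregrowth. Filter, wash and transfer to warm nitrogen-free EMM, keeping some glucose (commonly 0.5 to 1%). Lowering glucose helps entry but also changes signalling.
4. Pilot with hourly cytometry and DAPI for 12 hours. Even with nonswitching strains, expect looser synchrony than SK1, with mitotic divisions before G1 and premeiotic S. Choose your time points from this.
5. Harvest about 100 ml per sample, confirming protein yield in the pilot. Quench with cold 10% TCA before spinning, then cryomill. Three replicates fit one 16-plex.
6. Keep each culture's remainder going. I'd send samples only if there were virtually no asci initially, replication timing matched the pilot, and at least 70% formed asci by 24 hours, without mating.

If affordable, add a starved nonswitching diploid homozygous for mating type to separate starvation responses from meiotic ones.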